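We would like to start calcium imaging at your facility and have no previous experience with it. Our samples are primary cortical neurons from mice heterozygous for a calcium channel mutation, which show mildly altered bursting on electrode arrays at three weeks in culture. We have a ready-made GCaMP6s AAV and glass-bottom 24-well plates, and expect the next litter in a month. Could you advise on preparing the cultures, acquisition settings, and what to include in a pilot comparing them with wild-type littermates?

We suggest a pilot recording spontaneous activity at 21 days in culture, matching your array conditions.

1. Before the litter arrives, bring us a plate to check stage fit, and arrange rapid genotyping.
2. Culture each P0 to P1 pup separately on poly-D-lysine and laminin, at about 100,000 to 150,000 cells per well. Change half the medium twice weekly, and fill spare wells with sterile water against evaporation.
3. Add AAV around day 7, after checking that it is not Cre-dependent. Try 1,000, 10,000 and 100,000 genomes per cell, and choose the lowest dose giving clear signals without filled nuclei.
4. Use widefield GFP optics at 10x or 20x, with 37 °C and 5% CO2. After 15 minutes of settling, record two or three fields per well for 5 to 10 minutes at 10 to 20 Hz, with low, identical illumination. Avoid feeding in the preceding day.
5. Aim for three pups per genotype and three wells each. Finish selected wells with 1 µM TTX to confirm spike dependence, or 50 mM KCl to identify responsive neurons.
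6. Measure burst rate, duration, amplitude and synchrony blind, treating pups as replicates.
7. Record sister cultures of both genotypes on your arrays, with and without AAV. GCaMP buffers calcium, so a dose that wild-type neurons tolerate might alter bursting in the heterozygotes. If it changes the genotype difference, lower the dose or shorten expression.

Expect to need several litters for a mild phenotype. GCaMP6s merges spikes within bursts, so if that is where your difference lies, consider jGCaMP8f with faster acquisition.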